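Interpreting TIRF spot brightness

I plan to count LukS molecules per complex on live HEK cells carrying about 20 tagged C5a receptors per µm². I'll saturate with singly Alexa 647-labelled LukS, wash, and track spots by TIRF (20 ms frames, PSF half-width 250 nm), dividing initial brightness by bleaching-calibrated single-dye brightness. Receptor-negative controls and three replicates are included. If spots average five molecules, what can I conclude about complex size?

Spot brightness reports the number of dyes within an optical resolution area, whether or not the proteins carrying them touch. The useful starting point is therefore what entirely independent receptors, each binding one LukS, would look like.

A radius of 250 nm encloses about 0.2 µm². At 20 receptors per µm² and saturation, that area holds about four labelled molecules by chance. An area centred on a given molecule holds that molecule plus about four neighbours, making five. The mean nearest-neighbour distance is only about 110 nm, well below the resolution. The exact fitted brightness depends on background subtraction and detection thresholds, but spot finding favours local peaks in this crowded field. Chance overlap is thus about as large as the whole proposed signal.

Tracking does little to rescue this. At a rough diffusion coefficient of 0.1 µm²/s, a receptor moves about 90 nm in 20 ms, so chance groups persist for several frames, and initial brightness is measured when crowding is greatest. Bleaching calibration correctly counts dyes without showing that they are connected. Receptor-negative cells exclude nonspecific binding, but lack the crowding at issue, and replicates will reproduce it.

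An average of five therefore cannot establish pentamers, or even oligomerisation. It is about what randomly scattered single LukS–receptor units could give, although real complexes are not excluded. To measure their size, compare the full brightness distribution with simulated monomer movies at the measured density, processed through the same tracker. Better still, reduce spot density to roughly 0.5 per µm² or less, either by lowering expression, which may itself alter association, or by fully bleaching a region and imaging intact, unbleached complexes as they diffuse back in. Spots that remain several dyes bright, move as one and bleach stepwise under those conditions would support genuine complexes.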